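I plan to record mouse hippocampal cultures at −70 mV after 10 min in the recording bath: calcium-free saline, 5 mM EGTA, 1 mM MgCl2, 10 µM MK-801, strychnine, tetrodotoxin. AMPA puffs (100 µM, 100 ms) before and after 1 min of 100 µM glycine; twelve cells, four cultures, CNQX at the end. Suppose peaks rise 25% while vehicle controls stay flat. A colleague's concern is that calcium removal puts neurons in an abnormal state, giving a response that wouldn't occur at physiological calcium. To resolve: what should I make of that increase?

Calcium removal does change neurons. It reduces surface-charge screening, can open nonselective cation conductances and alters calcium-dependent receptor trafficking. Here, however, 1 mM magnesium preserves some divalent screening, tetrodotoxin prevents firing, and voltage clamp fixes the holding potential. Vehicle controls experience the same bath and stay flat, so drift caused by calcium withdrawal cannot reasonably account for a 25% rise. For the colleague's concern to overturn the finding, a short period without calcium would have to create a glycine response that otherwise does not exist. That is not strictly excluded, but nothing here points to it. Removing calcium is also what allows the experiment to test whether influx is required.

A second possibility is that glycine adds NMDA receptor current to the measured peak, since MK-801 blocks only channels that have opened and the preincubation may leave some untouched. However, AMPA does not activate NMDA receptors, calcium-free saline suppresses glutamate release from neighbouring cells depolarized by the puff, and magnesium blocks most NMDA current at −70 mV. Any remainder should be far below a quarter of the response to 100 µM AMPA. Strychnine covers glycine-gated chloride channels, and abolition by CNQX would support the identity of the evoked current.

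The increase should be read as real glycine-induced potentiation of AMPA receptor currents that requires no extracellular calcium entry and is unlikely to involve NMDA channel flux or classical glycine receptors. It is consistent with non-ionotropic NMDA receptor signalling, although assigning that receptor would take a glycine-site antagonist or subunit deletion. Repeating the recording in normal calcium with NMDA channels blocked would establish its size under more physiological conditions, but the conclusion from the present experiment stands without that extension.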